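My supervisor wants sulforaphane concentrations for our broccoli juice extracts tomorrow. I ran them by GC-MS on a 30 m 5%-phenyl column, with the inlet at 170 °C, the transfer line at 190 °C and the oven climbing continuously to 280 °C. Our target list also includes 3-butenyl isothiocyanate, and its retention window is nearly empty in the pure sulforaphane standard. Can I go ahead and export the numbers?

Exporting now could mistake that empty window for proof that sulforaphane survived. Any 3-butenyl isothiocyanate formed within the column arrives much later, as a broad swell just before sulforaphane. Search the standard's complete m/z 113 trace for it.

Then rerun, keeping the oven at 150 °C until sulforaphane is out. Cooling elsewhere cannot prevent column decomposition, so use a 225 °C inlet with a 20:1 split and a 290 °C transfer line. How much your ramp loses is uncertain, so compare the swell and internal-standard ratios between runs before reporting.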